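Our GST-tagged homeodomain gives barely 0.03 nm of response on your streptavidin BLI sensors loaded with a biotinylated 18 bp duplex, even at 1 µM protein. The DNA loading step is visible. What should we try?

I'd first suspect that the protein isn't binding this duplex, since a fusion that size should give a clear signal. An EMSA with the same DNA, buffer and 10 nM to 1 µM protein will separate a reagent problem from a sensor problem.

If there is no shift, check these in order:

- The protein may be inactive or carrying bacterial nucleic acid. An A260/A280 above about 0.7 suggests contamination, so repurify with nuclease, a 1 M NaCl wash and a heparin column.
- Salt may be suppressing binding. Try 20 mM HEPES pH 7.5, 75 mM KCl, 1 mM DTT, 0.02% Tween 20 and 0.1 mg/mL BSA.
- The DNA may be unannealed, since single strands also load. Confirm the motif, then cool slowly from 95 °C in 50 mM NaCl with a 1.2-fold excess of unbiotinylated strand.

If it shifts, look at the sensor setup:

- The site may be too close to streptavidin. Add a TEG spacer and about 10 bp on the biotin side, and compare loading at 10, 30 and 100 nM.
- Reference subtraction may be hiding the response. Inspect the raw traces, and increase BSA if protein sticks to DNA-free sensors.

If it stays flat, cleave off GST and try fluorescence anisotropy. Cleavage is worthwhile before reporting a Kd anyway, because GST dimers can inflate apparent affinity.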